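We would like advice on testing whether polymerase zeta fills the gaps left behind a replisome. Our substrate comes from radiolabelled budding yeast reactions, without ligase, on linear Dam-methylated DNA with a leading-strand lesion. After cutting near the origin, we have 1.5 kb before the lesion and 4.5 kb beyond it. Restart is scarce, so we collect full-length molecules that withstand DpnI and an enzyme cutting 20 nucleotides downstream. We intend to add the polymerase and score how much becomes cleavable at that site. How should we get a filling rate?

Rebuild the template with three different sites spread from about 20 to 85 nucleotides past the lesion, and validate your substrate before measuring rates. Lagging-strand daughters can survive your present cut. They carry no lesion, so their response to the polymerase could distort both the rate and the plateau. Genuine restart gaps can extend beyond all three sites.

First, treat electroeluted full-length DNA with DpnI and the first enzyme, the first two, or all three. Separate each digest natively and then under denaturing conditions.

Next, inspect the resistant band. Your substrate contains a 1.5 kb stalled strand and a restart strand of 4.5 kb minus the gap. Okazaki fragments betray contaminants, which a distant cut would miss because they too are duplex downstream. Require both long strands to depend on the lesion and on origin firing.

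Finally, prepare material with the shortest window that clears those fragments while keeping both long strands. Remove the enzymes, add polymerase, and fit the cleavable fraction against time.

The suggested spacing is supported only qualitatively, so trust your own digests. Your rate will describe only gaps long enough to survive selection.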